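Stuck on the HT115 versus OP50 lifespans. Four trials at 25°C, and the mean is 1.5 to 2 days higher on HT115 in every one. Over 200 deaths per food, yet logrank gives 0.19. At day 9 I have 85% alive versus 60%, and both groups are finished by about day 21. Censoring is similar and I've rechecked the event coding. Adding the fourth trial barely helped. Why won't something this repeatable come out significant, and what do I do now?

Most likely the logrank test is a poor match for the shape of your effect. It works best when one group has a proportionally lower death rate throughout. Your curves are far apart at day 9 but finish together, so late deaths dilute or cancel the early difference. More trials do little to fix that. Use a generalised Wilcoxon test, which weights early deaths more.

First plot each trial separately to check that the early gap repeats, and stratify by trial, since pooling batches with different baselines can also blur a difference. In R's survival package, run `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`. Gehan-Breslow-Wilcoxon on each trial is the quick alternative in Prism. Then report the difference in restricted mean survival to day 21 with its confidence interval, using survRM2 in R for each trial and combining the estimates. That gives days gained, which neither a hazard ratio nor the logrank p-value can tell you. Because you're choosing these after seeing the curves, say so, keep the logrank result alongside, and fix Wilcoxon as the primary test before a confirmatory trial.

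Biologically, this looks like fewer early deaths on HT115 with no change in maximum lifespan, so it doesn't demonstrate slower ageing. Early deaths on live OP50 often involve pharyngeal infection, so in that trial check fresh corpses for swollen pharynxes and add killed bacteria arms for both foods. If the gap closes, infection or bacterial metabolism is likely, and if it persists, look at nutrition.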